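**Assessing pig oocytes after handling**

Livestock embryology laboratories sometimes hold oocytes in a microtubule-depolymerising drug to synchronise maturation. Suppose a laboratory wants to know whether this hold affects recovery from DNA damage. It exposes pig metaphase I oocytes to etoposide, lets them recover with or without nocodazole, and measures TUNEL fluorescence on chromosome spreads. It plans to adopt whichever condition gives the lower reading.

The lower reading may conceal damage. In mouse oocytes, damaged bivalents recovering without microtubules become disorganised, and TUNEL can fall below repairing controls although breaks persist. This requires both damage and spindle loss and develops during recovery, so drug-only and immediate post-damage controls can miss it. In pigs, it is a possibility to test. Score cruciform bivalents in the recovered groups, and measure damage by comet assay, which does not depend on enzyme access. Treat weak TUNEL on disorganised chromosomes as probable under-detection, and claim better repair only if comets agree.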